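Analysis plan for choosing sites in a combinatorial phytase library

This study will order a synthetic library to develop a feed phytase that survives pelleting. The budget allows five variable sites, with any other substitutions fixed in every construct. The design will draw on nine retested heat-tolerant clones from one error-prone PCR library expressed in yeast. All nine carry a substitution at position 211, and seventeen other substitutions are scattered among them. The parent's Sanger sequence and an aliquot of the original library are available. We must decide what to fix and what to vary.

A mutation can already dominate an error-prone PCR library before any screening takes place. Bottlenecks in amplification or cloning can expand an early copying error or a template variant too scarce for Sanger sequencing, and further mutations make the descendants look unrelated. Fixing position 211 on recurrence alone could therefore put a useless change into every construct. The prevalence of this artifact is not established, so the synthesis order will wait for the following checks.

1. We will recover clones from the original aliquot under plasmid selection alone and sequence four chosen at random. These clones will supply all estimates of starting frequency, which the parent sequence cannot provide.

2. We will record coding and silent changes, merging identical winners. Consistent linkage of a silent change to 211 will be taken to suggest common descent.

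3. Changes present in both random clones and winners will be classed as probable background. For starting frequency f, a neutral change occurs in all nine winners with probability f^9, about 39% at f = 0.9. If the aliquot cannot be recovered, 211 will be listed as suspected background of unknown effect.

4. Absence from four clones will not be treated as proof of rarity. Since n clones detect a variant with probability 1 − (1 − f)^n, we will sample further before asserting enrichment. About fourteen give a 95% chance of detecting a variant at 20%.

5. The remaining substitutions will be ranked, with preference for those sharing a region or a type of chemical change.

6. Leading candidates and 211 will each be built into a clonally purified, verified parent and compared with it for heat tolerance in fresh yeast. Candidates with no effect alone will also be assayed with 211.

Position 211 will be fixed only if it helps alone or enables another useful change. The five variable sites will go to the candidates best supported by these assays.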